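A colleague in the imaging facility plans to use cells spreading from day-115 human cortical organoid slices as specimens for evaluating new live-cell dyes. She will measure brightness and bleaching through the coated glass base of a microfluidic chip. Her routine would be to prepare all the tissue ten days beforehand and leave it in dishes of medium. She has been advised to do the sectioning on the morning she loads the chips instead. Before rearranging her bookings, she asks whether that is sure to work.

Yes, cutting on the day works. Fresh slices of mature human brain organoids attach to coated glass in chips, and cells sprout and migrate from them. Slices left floating for ten days fail to attach, so her original routine would leave no spreading cells to stain. Using the cells to evaluate dyes changes nothing about that step.

The advice rests on practical use, with no head-to-head test against stored slices and no proven explanation for their failure. It cannot guarantee every slice, since coating, handling and tissue health still matter.

She should keep the organoids intact until the chips are ready, cut them at 200–250 µm, and load the slices after 1–3 hours in the incubator. A dead core is no reason to cut sooner or to discard a slice. In cortical tissue it tends to fall out, leaving a living ring that sticks and sprouts.

She can confirm attachment after the second day's medium change and look for spreading cells on the fourth. My recommendation is to rearrange the bookings.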